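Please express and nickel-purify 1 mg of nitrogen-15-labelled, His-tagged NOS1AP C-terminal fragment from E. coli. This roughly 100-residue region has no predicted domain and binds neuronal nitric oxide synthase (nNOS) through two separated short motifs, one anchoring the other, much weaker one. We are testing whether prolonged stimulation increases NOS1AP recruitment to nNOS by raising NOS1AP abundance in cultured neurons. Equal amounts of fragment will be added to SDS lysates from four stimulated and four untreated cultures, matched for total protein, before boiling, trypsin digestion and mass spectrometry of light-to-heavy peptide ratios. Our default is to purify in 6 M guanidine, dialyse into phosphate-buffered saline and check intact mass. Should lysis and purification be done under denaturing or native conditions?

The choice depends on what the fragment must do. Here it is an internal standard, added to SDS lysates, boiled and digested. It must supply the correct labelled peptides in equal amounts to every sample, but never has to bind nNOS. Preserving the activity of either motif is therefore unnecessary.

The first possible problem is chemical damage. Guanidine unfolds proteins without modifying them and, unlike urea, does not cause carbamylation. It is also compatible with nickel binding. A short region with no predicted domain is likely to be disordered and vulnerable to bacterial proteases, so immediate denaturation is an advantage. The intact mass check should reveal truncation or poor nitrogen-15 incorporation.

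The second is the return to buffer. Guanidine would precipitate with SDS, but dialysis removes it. Dialysis need not restore the original conformation, however. The absence of a predicted domain does not exclude local structure that helps the two motifs bind together, and the sequence alone cannot show whether such structure would return. What matters is whether any later step could distinguish a correctly folded molecule from a misfolded one.

None can. The fragment goes into SDS, is boiled and is then cut into peptides, so even perfectly native material would lose its conformation before measurement. The endogenous NOS1AP receives the same treatment in the same tube. Each light-to-heavy ratio therefore depends on the amounts of two chemically matching peptides, whatever shape their parent proteins once had.

Some material might precipitate during dialysis, but that would only reduce the yield. Provided all eight lysates receive equal aliquots of one clarified stock, its exact concentration cancels when stimulated and untreated cultures are compared.

Native purification would thus preserve a property that this experiment never uses, and there is no reason to test refolding or binding. The fragment should be lysed and purified in 6 M guanidine, dialysed into phosphate-buffered saline and checked by intact mass, as planned.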